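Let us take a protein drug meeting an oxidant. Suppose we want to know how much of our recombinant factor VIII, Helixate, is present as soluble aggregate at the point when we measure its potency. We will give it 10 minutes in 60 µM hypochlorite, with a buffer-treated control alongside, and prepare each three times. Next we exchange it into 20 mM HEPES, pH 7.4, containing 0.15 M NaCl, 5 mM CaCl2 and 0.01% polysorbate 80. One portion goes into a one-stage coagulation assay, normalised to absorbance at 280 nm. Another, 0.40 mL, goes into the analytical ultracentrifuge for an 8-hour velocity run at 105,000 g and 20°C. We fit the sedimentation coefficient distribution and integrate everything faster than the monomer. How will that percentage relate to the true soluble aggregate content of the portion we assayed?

My first thought is that potency is measured within minutes, whereas the centrifuge holds the protein at 20°C for eight hours. Factor VIII is fairly labile, and oxidised material might keep aggregating or lose activity in the cell. To distort my percentage, though, a substantial amount would have to change size while the boundaries were being recorded. With a monomer of roughly 7 to 8 S, much of the informative movement occurs in the first few hours, and aggregates reveal themselves sooner. The buffer exchange removes residual hypochlorite, calcium holds the heavy and light chains together, and polysorbate limits surface damage. The pressure is modest for disrupting a protein, and material concentrated at the cell bottom is excluded from the fit. Even some loss of activity by the end would not imply that the earlier size distribution was wrong, so I expect little bias here.

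Could I miss aggregates that sediment too quickly? A 100 S species would need roughly a quarter of an hour to travel a centimetre, so early scans should capture it, along with all the smaller oligomers. Particles approaching 1,000 S could disappear during acceleration, but these are bordering on insoluble material. Comparing the initial low-speed absorbance with the first full-speed plateau would reveal any appreciable loss.

I also wonder about the buffer exchange, which could remove or create aggregates. However, I split the sample afterwards, so both measurements inherit the same changes, and my question concerns the portion actually assayed.

I therefore expect the integrated percentage to approximate the true soluble aggregate content of the assayed portion, for both oxidised and control samples. I would start the run promptly, include the early scans and express the faster material as a fraction of total protein signal. Uncertainty of roughly one to a few percentage points is reasonable, depending on signal strength.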